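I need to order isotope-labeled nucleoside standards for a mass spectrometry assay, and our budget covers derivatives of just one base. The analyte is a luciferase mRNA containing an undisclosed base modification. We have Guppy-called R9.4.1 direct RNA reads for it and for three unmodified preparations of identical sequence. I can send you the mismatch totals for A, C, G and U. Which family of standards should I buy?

Hold the order, because those totals could sell you uridine standards for a cytidine modification. U is miscalled most readily and can absorb most of the added errors.

Return to the alignments and take mismatches / (matches + mismatches) at each nucleotide, less that nucleotide's unmodified average. Rank the results. Choose the family whose base is more frequent in the leading 5% than in the trailing 5% and the mRNA overall. Validation is limited, so check a known modified transcript before spending. Mass spectrometry must still establish the exact derivative.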